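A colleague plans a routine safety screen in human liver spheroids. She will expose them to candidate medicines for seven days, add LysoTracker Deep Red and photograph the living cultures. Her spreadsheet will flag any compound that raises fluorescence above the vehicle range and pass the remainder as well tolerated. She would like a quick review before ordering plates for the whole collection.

The pass rule needs changing, because it could clear harmful compounds. In prostate cancer spheroids, total Deep Red signal goes down with dose and usually tracks ATP, at two days for LNCaP and four for VCaP. That agreement can't be assumed for liver, a week of exposure or compounds that act on lysosomes.

She should begin with a single dose-response plate treated for all seven days. She should stain with 20 nM dye for about 8 hours, record area and both total and mean fluorescence, and finish by measuring ATP in each imaged well. Dividing total fluorescence by ATP will show whether their relationship holds across doses.

How could an injured spheroid give less signal? The total depends on how much spheroid there is to stain, so one that has shrunk can give less even while its remaining cells look bright. Whether uptake also reflects metabolism is an open question.

If signal per unit ATP varies with dose, she should use a different viability assay and investigate lysosomal effects or senescence. If the two fall together, she should proceed with imaging and flag losses of total fluorescence.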